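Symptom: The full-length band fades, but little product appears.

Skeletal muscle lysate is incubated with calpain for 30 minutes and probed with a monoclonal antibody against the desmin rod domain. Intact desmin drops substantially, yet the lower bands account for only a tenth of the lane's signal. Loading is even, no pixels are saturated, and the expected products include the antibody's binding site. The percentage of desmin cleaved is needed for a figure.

Possible cause: The antibody may report fragments less efficiently than intact desmin, despite denaturation and a complete epitope. Even loading and linear exposure cannot repair that. Support for this effect is qualitative and limited to one protein, so check it directly.

Diagnosis: Digest purified desmin with tenfold steps of calpain, then divide each digest between a Coomassie gel and a blot. Confirm band identities by mass spectrometry. A fragment that contains the epitope and stains clearly but blots faintly is being undercounted.

Remedy: Within both linear ranges, divide each form's stain intensity by its sequence-calculated mass to approximate molar amount. Divide its blot intensity by that amount to obtain r. Add reference digest to already denatured muscle lysate to confirm these factors and establish detection limits. For each experimental intensity I, report 100 × (I/r)/Σ(I/r) as its percentage of tracked forms. Switch antibodies if a product is barely detectable.

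Until then, compare each band only with itself across treatments, and regard missing products as inconclusive.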